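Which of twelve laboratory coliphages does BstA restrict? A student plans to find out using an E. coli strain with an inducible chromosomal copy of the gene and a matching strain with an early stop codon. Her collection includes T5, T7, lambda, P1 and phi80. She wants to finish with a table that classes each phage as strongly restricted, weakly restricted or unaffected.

**1. Most people would first spot phage dilutions on the two lawns. What could that miss?**

It could miss strong restriction. In this kind of strain, BstA frequently protects more when judged by phage multiplication in liquid than when judged by spots. A phage classed as weakly restricted might therefore be well controlled in broth. The reason has not been settled, although one possibility is that plaques still form when phage yield is reduced. She should measure liquid multiplication as well as plating.

**2. How should she make the second measurement?**

She prepares three independent cultures of each strain and verifies that expressing BstA does not itself retard growth. For most phages, she dilutes stationary cells into LB at OD600 0.4. For lambda, P1 and phi80, she grows cells to that density and supplies 0.2% maltose, 10 mM CaCl2 and 10 mM MgSO4 in the tubes and the lawns.

After 15 minutes of induction at 37°C, she infects 0.2 mL at a final concentration of 100–1000 PFU/mL. The tubes shake for 2–4 hours, at 30°C for phi80 and 37°C for the rest. She then vortexes each with 20 μL of chloroform, centrifuges it, and titers the supernatant on susceptible cells with no defense.

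Dividing that titer by the input gives the amplification. Fold protection is the amplification on the stop-codon strain divided by that on the BstA strain. Where control amplification is negligible or has reached a plateau, she repeats with a different dose or duration.

**3. May she skip the phages that look unaffected on plates?**

No. In Salmonella, certain phages do evade BstA in both assays, so some of her negatives may well hold. That does not make every plate negative a liquid negative, and checking takes just one further infection and titration per sample. She should test all twelve both ways, give each assay its own column, and enter "unaffected" only where both agree.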